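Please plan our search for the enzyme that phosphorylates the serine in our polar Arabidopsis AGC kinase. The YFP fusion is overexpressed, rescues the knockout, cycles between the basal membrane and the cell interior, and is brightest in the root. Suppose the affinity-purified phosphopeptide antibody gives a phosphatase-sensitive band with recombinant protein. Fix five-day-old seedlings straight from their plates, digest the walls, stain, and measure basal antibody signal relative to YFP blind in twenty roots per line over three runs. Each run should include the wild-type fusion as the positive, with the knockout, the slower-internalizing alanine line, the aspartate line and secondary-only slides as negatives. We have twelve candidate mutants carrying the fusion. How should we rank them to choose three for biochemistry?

My ranking depends on the wild-type fusion giving a basal signal that a mutant can lose, and I haven't established that it does. A band with recombinant protein shows that the antibody recognizes abundant, denatured, phosphorylated material. Staining roots straight from the plate also requires the phosphorylated form to accumulate where I look, as it can on a protein that stays in the membrane.

My kinase cycles, and the alanine line internalizes more slowly. That suggests phosphorylation helps it leave the membrane, after which the phosphate may be removed before it returns. Basal YFP could therefore represent mostly unphosphorylated protein, and overexpression would not necessarily make a fleeting intermediate visible. I can't infer the lifetime from these facts, but I see a substantial risk that my positive will look like my negatives and I will rank twelve mutants on noise. A mutant with slower trafficking could also alter the basal ratio without affecting the phosphorylation step.

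Cross-reactivity worries me less, since the knockout and alanine line should expose it. Rescue argues that the fusion is functional, and YFP normalization handles moderate expression differences. None of those checks, however, supplies a detectable positive.

I will hold the screen for a pilot comparing wild-type fusion, alanine and knockout seedlings after about thirty minutes in calyculin A or solvent, keeping phosphatase inhibitors present during fixation. I will also measure antibody relative to YFP over the whole cell, since the preserved form may collect inside. If the wild type clearly separates from both negatives, I will screen under that condition and choose the three mutants with the largest consistent reductions across runs and comparable YFP levels. If it doesn't, this stain cannot choose my candidates.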